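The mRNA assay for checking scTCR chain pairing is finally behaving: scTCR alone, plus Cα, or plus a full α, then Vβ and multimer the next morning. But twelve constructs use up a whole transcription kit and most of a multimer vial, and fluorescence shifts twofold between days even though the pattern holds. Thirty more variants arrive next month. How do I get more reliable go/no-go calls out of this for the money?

First, add a full-length β to your α condition. A lone α has no other partner, so it overstates mispairing and can make you reject good constructs. Use a human α and a nonparental human β from a different Vβ family. Then handle the twofold shift with a same-day reference, shrink the reactions, and save multimer for the survivors.

Make one large batch each of Cα, α, β and reference mRNA, and freeze single-use aliquots. Include mock cells, a good scTCR and one that mispairs despite β in every run. Co-deliver a little reporter mRNA, gate on a fixed reporter window, and express background-subtracted median fluorescence relative to the reference. Keep cell passage, density and time to staining constant, and check the cytometer with beads.

For the variants, try quarter-scale transcriptions of 5 µl from PCR templates, with the poly(A) tail encoded in the reverse primer. That commonly gives enough for several small electroporations. If your instrument takes 20 µl strips, start with about 200,000 cells and 0.5 to 1 µg per chain. Confirm the smaller format on three constructs you already know.

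Screen first with the scTCR's Vβ and a viability dye: alone, with Cα, and with α plus β. You want good expression with Cα and a low ratio of (α plus β signal minus alone)/(Cα signal minus alone). Then stain spare cells from the passing wells with multimer that same morning, because Vβ alone doesn't prove a correctly folded binding site. Titrate the multimer and stain in 20 to 25 µl. Pretreating with 50 nM dasatinib for 30 minutes often lets you use less.

The ratio has no validated cutoff, so rerun your twelve with β and judge differences against replicate variation. As a starting point, pass variants with at least 70% of reference multimer binding and a ratio nearer the good control than the mispairer. Drop clear failures if their RNA was intact, and repeat passes and borderlines on another day, which tells you more than duplicate wells.

For the best three to five, try several α chains and check that multimer binding survives α, β and Cα together. Also make a CDR3α point mutant that expresses with Cα but loses binding. If intact parental α restores binding, it has replaced the scTCR's Vα, which could create new specificities. Confirm in primary T cells, where mispairing can still show, using mutant plus Cα as background.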